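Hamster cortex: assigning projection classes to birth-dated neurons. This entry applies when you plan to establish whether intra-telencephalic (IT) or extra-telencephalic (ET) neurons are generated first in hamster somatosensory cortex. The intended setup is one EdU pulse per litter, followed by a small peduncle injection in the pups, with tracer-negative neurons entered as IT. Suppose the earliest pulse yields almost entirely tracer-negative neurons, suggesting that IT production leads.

Move every untraced neuron out of the IT column and into an unclassified one before reading the birth order. In mouse barrel field, small subcortical injections and callosal tracing both miss essentially all E12.5-born neurons. Calling them IT has no support and could create a false early IT lead. Calling them ET could exaggerate the opposite order. Treat this as a reason to check in hamsters, whose developmental timing differs.

1. Identify IT cells by filling the callosum with a second color. This is workable in mice, although not shown to beat exclusion for accuracy.
2. Inject early. The mouse default is P5, with analysis at P10. Pilot hamster ages and coordinates, checking that tracer stays within the tract.
3. Analyze the hemisphere opposite the fill, on the side of the peduncle injection, and reject poorly filled brains.
4. For each tracer and layer, divide traced EdU-positive neurons per section at each birth date by the sum across dates.
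5. Check whether the earliest cohort escapes both tracers.

Draw the birth order from the traced curves, and report the unclassified counts beside them.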